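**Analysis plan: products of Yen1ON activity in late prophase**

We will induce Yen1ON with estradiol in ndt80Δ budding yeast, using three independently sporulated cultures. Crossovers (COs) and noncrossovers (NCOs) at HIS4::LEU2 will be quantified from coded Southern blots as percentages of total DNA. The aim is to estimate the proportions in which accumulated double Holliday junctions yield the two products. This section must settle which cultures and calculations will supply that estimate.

Products in arrested cells come both from stored junctions and from double-strand breaks that keep forming. Continuing breakage raises NCOs without induction and skews Yen1ON's products toward COs, so a simple before-and-after ratio would misrepresent the stored junctions.

An uninduced pilot will span the induction window. Unless products are flat and breaks near background, we will use REC104-FRB anchor-away cells. At seven hours, with most cells fully synapsed, cultures will be divided between DMSO and 1 µg/mL rapamycin to stop breakage. At eight hours, each will be divided between vehicle and 4 µM β-estradiol. Products must plateau with rapamycin alone.

With Δ denoting the gain from eight to twelve hours, the primary estimate will be ΔCO/ΔNCO in the induced rapamycin culture. We expect roughly one. The DMSO comparison will be (ΔCO induced − ΔCO uninduced)/(ΔNCO induced − ΔNCO uninduced), since background NCOs could mask a skew.

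Both ratios include all active pathways. We will classify bias lost on shutdown as break-dependent, and assign persisting bias mainly to processing of accumulated junctions.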